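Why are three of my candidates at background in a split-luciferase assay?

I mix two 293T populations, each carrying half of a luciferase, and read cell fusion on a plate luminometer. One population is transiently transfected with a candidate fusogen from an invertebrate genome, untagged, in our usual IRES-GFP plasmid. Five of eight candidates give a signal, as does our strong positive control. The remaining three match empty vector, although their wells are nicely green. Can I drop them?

Most people would first add an epitope tag in the existing plasmid and run a blot. That leaves a possible cause in place, because a downstream IRES-GFP can make a weak fusogen score as dead. A luminometer cannot detect fusion that the construct never triggered. The cassette may reduce upstream expression while independently translated GFP still looks fine. That explanation is unproven and the evidence for the effect is qualitative, so check it in your own system.

1. Put all eight coding sequences in the same backbone, untagged and alone on their transcripts. Retest the three negatives first. This is the step that matters most, and these plasmids should decide your calls. The five positives need it only if you want a ranking.
2. Follow transfection with a separate GFP plasmid in parallel wells. If you prefer to co-transfect it, confirm that your weakest positive still fuses.
3. Include empty vector and a known fusogen in every cell line. Keep 293T in the panel, since cells from the source animal need not be permissive. A negative means nothing where the control fails.
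4. Alongside luminescence, stain nuclei and F-actin and record syncytium frequency and size. Take each diameter as the mean of two measurements, sample at least 30 syncytia across four wells, and compare constructs by Kruskal-Wallis followed by Dunn's test.
5. Only then use tagged versions to examine protein expression and location, keeping the IRES versions as evidence of transcript. Compare each with its own unmodified counterpart at, say, 18 and 48 hours. Even short tags can impair a fusogen, and your strong control's tolerance does not vouch for weaker proteins.
6. Where formats reproducibly disagree, describe the protein as fusogenic with construct-dependent detection. Where all fail, write "no detectable fusion under these conditions" and look into expression and delivery to the cell surface.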